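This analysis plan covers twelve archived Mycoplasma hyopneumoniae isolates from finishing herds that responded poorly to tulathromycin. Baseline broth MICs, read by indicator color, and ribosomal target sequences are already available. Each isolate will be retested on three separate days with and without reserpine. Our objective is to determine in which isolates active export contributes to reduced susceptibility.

The primary comparison will use 5 µg/mL reserpine, which can reveal large MIC shifts without slowing growth. The conventional 20 µg/mL inhibits this species and could make poor growth look like efflux. Because tolerance in field isolates is uncertain, each isolate's reserpine-only culture must change color alongside its solvent control, with representative isolates confirmed by daily colony counts through 96 hours. Any lag will trigger retesting at a lower dose. For qualifying isolates, we will divide the MIC without reserpine by the MIC with it and treat reproducible values of at least four as supporting efflux.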